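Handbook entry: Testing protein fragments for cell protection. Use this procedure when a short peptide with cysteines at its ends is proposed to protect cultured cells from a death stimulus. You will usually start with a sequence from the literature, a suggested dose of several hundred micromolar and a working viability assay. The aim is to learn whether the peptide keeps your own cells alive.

Ordering the printed sequence and copying the dose can reverse the expected result. Such peptides can protect when capped and severely damage cells when their ends are free, so the first three steps matter most.

1. Compare the synthesis certificate with the original methods. Ac- and -NH2 denote caps, and H- and -OH denote free ends. Authors often omit caps from their shorthand, and suppliers add them only on request.

2. Specify N-acetylation and C-amidation for the peptide and all analogs. This also better imitates a segment inside a protein. Until you show otherwise, assume that high doses of uncapped material will kill cells and offer little rescue, regardless of purity, counterion or freshness.

3. Run a series from about 10 to 600 μM without the stimulus, in the planned medium and at the planned density and exposure time. Calculate viability as 100 × (treated − blank)/(untreated − blank), and retain doses giving roughly 90% or more. Include both forms if available, because the warning has little data behind it and is not established for cyclic peptides, whole proteins or peptides with only internal cysteines. If toxicity appears, add catalase to check for a role of peroxide.

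4. Treat the capped peptide with dithiothreitol for 30 minutes at 37°C, because the reduced form protects better. Use at least one equivalent per disulfide, and confirm free thiols with Ellman's reagent, correcting for dithiothreitol's signal. Equalize carryover across controls so that the reductant cannot explain a benefit.

5. Apply peptide and stimulus simultaneously, so that the peptide is present from the start. Include a cysteine-to-serine analog to establish thiol dependence. It can be harmless even when its parent is toxic.

6. Record both ATP and membrane integrity, since less staining alone may reflect delayed death. Repeat the titration for each new model, because effective doses and the degree of protection vary.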